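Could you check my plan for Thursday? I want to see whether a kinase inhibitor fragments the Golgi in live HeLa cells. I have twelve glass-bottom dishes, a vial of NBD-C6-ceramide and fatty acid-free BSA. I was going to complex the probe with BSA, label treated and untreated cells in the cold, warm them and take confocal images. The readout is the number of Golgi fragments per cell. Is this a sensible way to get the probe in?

Yes, go ahead with BSA. The carrier deserves a second look when you are loading sulfatide for a sensitive turnover assay. That lipid is negatively charged, and the cationic reagent FuGENE HD can deliver more of it than albumin does, probably by forming positively charged complexes that bind cells. Your probe is ceramide, which is uncharged, so that reasoning does not apply. Short-chain NBD-ceramide transfers readily from albumin into membranes.

Prepare about 5 µM probe with equimolar BSA in HEPES-buffered salt solution. Rinse the cells and label them for 30 minutes at 4 °C. Wash with cold medium, then incubate in fresh medium for 30 minutes at 37 °C so that label accumulates in the Golgi. Image without phenol red to reduce background, and keep exposures short because NBD bleaches easily.

Look at an untreated dish first to confirm a compact perinuclear signal. Then use the same labeling times, microscope settings and counting threshold for every dish, and compare the groups with the dish as your unit.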